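A fly physiologist might assume that if cholesterol gets arrested larvae to moult, their hormone supply is repaired. But a broadly weakened pathway can manage one moult, probably on leftover enzyme activity, and still fail later. In general, evidence that a process has started flatters its chances of finishing.

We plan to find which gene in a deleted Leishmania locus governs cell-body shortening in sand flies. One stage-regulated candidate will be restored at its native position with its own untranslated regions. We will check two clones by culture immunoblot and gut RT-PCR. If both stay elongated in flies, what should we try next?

This plan also accepts a start as proof of completion.

| Role | Larvae | Add-back |
|---|---|---|
| Encouraging sign | One moult | Gut transcript, culture protein |
| Further requirement | Later moults | Protein in the gut |
| Overestimate | Hormone production | Expression |
| Mistaken diagnosis | Cholesterol shortage | Gene insufficient |

Only the logic is shared. For unknown reasons, such add-backs can regulate protein normally in culture and transcribe in flies, yet show no protein there. The evidence is narrow, but you could discard the right candidate.

Before changing genes:

- Stain for the protein in gut-derived cells, beside wild type and an intact whole-locus add-back, using the deletion for background.
- If protein is normal and only the whole locus restores shortening, conclude insufficiency.
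- If protein is missing at a stage where controls have it, suspect the construct.
- If cells never reach that stage, absence may be cause or effect, so leave sufficiency undecided.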